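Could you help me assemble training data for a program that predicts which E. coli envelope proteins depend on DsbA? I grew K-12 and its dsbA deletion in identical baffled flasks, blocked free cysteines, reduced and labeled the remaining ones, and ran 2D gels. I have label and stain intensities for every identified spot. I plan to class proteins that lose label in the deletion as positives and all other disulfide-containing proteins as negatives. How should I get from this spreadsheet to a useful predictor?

Most people would set a cutoff and start fitting, but your negatives probably include real substrates. In shaken flasks, some proteins form disulfides without DsbA. If that takes minutes and the cells double in an hour, roughly nine-tenths of a stable protein will be oxidized in the deletion anyway. Identical flasks do not prevent this, and your program would learn the wrong assignments.

Rebuild the classes with oxygen-limited cultures first.

1. Grow both strains at 37 °C in MOPS-glucose, in 15 mL screw-cap tubes filled completely and sealed. Run a shaken pair in parallel, and replicate all four cultures.
2. Start thinly, so that most protein is made after oxygen drops. An OD600 of 0.01–0.02 without shaking is an untested suggestion, so pilot it. Read growth from spare tubes.
3. At OD600 0.4, or sooner if growth is flattening, open each harvest tube and immediately add 1.8 mL to 200 µL of ice-cold 100% (w/v) TCA. Leave it on ice for at least 20 minutes.
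4. Block, reduce, label and separate as before. Normalize label and stain to EF-Tu, GapA, AhpC and GroEL, since total label itself falls when substrates lose their disulfides.
5. Divide wild-type label per protein by the mutant value within each oxygen condition. Take reproducible ratios of at least 1.5 as candidates, checking envelope location and conserved cysteine pairs.
6. Confirm that OmpA stays oxidized in the wild type and loses much more label in the sealed mutant than in the shaken one. Otherwise, look for trapped air, medium oxidants or oxidation during handling.

Use proteins unchanged in both conditions as provisional negatives. Keep vanished spots out of that class, because they may be degraded substrates. Flag positives found only in sealed tubes, since they may not need DsbA in air. The oxygen effect has limited replication behind it, so verify a few reassigned proteins by pulse-chase before training.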